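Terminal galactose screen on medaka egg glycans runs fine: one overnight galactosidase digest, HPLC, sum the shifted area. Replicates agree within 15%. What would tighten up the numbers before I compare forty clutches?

Agreement within 15% is workable for large differences. The best gain is probably to express shifted area as a percentage of total glycan area within each run, which cancels recovery and injection errors.

- Use fixed integration windows and a matched aliquot incubated without enzyme.
- Confirm once that doubling the enzyme gives no further shift.
- Use one enzyme lot and a master mix, and randomize clutches across batches.
- Include a pooled egg sample in every batch to track drift.
- Collect eggs at the same stage.

Before starting, compare five injections of one digest, five digests of one preparation and five separate preparations, then duplicate whichever step adds most scatter. If clutches still differ by little more than that scatter, average two independent preparations of each.

Report the result as galactosidase-sensitive area, since the bovine testis enzyme misses Galβ1-4Gal caps in zebrafish eggs. Medaka may differ, so check large unshifted peaks once by MS/MS if you need total terminal galactose.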